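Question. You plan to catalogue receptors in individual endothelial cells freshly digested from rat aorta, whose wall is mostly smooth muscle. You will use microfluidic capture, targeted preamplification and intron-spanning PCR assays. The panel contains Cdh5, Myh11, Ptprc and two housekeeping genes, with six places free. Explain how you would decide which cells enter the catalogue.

Model answer. False positives from genomic DNA are the obvious concern, but the assay design already addresses them.

The harder issue is that cells will be admitted or refused on very few traits. When a definition drawn from classic examples is enforced absolutely, real exceptions vanish, and the survivors seem to vindicate it. Neurophysiologists meet this when they require a notched spike of noradrenergic neurons, and so lose many likely ones whose spikes are smooth.

The tempting definition here is Cdh5 present and Myh11 absent. In mouse aorta, on limited evidence, all endothelial cells can carry trace Myh11 of unknown origin. Rat aorta may behave similarly, in which case that definition would empty the catalogue. This remains a suspicion until levels are compared.

I would therefore profile smooth muscle from the same rats and plot Myh11 in both groups before filtering. A minority of candidates at muscle strength would suggest contaminants or doublets. Weak signal in nearly all would call for a threshold, initially halfway between the median Ct values if that lies in a clear gap. I would keep Cdh5-positive, Ptprc-negative cells on the weak side, including those without Myh11. Four free places would go to endothelial Gpr116 and Eltd1 and muscle Lgr6 and Mrgprf. After checking that these distinguish the rat lineages, I would look for the first pair, and little of the second, in retained cells.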